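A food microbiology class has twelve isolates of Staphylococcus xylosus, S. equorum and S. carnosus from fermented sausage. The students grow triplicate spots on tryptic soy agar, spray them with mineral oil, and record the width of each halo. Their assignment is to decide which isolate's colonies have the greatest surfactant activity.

**1. Does the widest halo settle the assignment?**

It does not, because width reflects movement as well as activity. Different staphylococci can make different phenol-soluble modulins, and poorly soluble ones are thought to remain near the colony. An isolate with a narrow halo could therefore yield the strongest extract. Triplicates all share this bias.

**2. What else should the students measure?**

They should test drop spreading for all twelve isolates, using unsprayed colonies grown alongside the halo plates. Each colony is vortexed for 10 seconds in 500 µL of sterile water, with optical densities matched if colony sizes differ. A 20 µL drop is photographed after one minute on flat Parafilm. With water and 1% SDS as controls, the diameters give relative spreading as (sample − water) / (SDS − water).

**3. What if the assays pick different winners?**

The students should retest and report both values without averaging. Drops rank activity recoverable from colonies, while halos rank reach. Evidence on how often they disagree is thin, so plotting one against the other is the check.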